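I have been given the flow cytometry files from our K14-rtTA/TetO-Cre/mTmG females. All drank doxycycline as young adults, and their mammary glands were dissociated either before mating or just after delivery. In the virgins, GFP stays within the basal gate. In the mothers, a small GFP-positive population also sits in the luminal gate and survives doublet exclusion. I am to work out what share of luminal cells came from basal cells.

I can't read that share off the gate. This driver can fire in luminal cells during pregnancy without doxycycline, leaving them permanently green, and virgin samples would never reveal it. I need never-induced mothers carrying all three transgenes, matched for parity and day of lactation, digested and gated identically. With mice as replicates, I'll subtract their mean GFP-positive luminal fraction from the induced mean. Only an excess could suggest basal origin. Evidence for the leak is thin, so I must measure our own rate. Meanwhile, I'll call these cells probable driver leak.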